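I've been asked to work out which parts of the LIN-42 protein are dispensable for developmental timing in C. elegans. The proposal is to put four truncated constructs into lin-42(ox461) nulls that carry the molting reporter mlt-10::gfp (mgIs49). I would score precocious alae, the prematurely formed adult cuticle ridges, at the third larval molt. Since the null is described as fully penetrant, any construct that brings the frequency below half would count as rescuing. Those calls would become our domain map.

The map rests on what the host strain does with no construct at all. Plain ox461 animals essentially all make early alae, but with mgIs49 only about a quarter do. My host would therefore pass the rescue threshold before I added anything. A dead fragment would look functional, and I would label an essential region dispensable.

I could lower the threshold, but that leaves little room to distinguish partial rescue from none. Changing the host is better. The usual seam marker, scm::gfp (wIs51), is no substitute, since it removes nearly all early alae in this null. The red marker elt-5::his-24::mCherry (gaIs233) preserves their frequency, but I can see ridges by differential interference contrast without any label.

I'll need the null alone and a full-length rescue beside the truncations, all uncrowded on OP50 at 20°C. Food has to last, as starvation could imitate rescue too. For each line I'll choose at least 20 molting L3 larvae by vulval invagination and grade their alae as absent, partial or complete, comparing both overall frequency and completeness.

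The constructs are going into reporter-free ox461.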